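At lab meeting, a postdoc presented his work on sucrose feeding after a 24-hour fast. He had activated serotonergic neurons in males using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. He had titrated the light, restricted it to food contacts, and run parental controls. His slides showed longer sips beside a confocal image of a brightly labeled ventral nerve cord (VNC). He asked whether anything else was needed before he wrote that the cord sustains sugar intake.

The group's main request was to see the brains. Careful lighting limits the locomotor effects of serotonin, and a bright cord confirms expression there, but neither excludes other sites. This flip-out can leave the effector in a handful of lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. Because the SEL cells resemble known sugar-responsive neurons in location, they offer a competing explanation for his phenotype.

We suggested that he take several males of the recorded genotype, label the effector and serotonin, and score both clusters cell by cell. Meanwhile, his manuscript should say that sips lengthened on activation of a mixed population presumed to contain VNC, SEL and PLP neurons. The counts will tell him whether that list needs revising.

Whether these SEL cells actually promote feeding is unsettled, and a selective SEL driver would let him ask directly. For the claim he hopes to make, he needs flies with no remaining brain expression, images proving it, and the same lengthening of sips in those flies.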